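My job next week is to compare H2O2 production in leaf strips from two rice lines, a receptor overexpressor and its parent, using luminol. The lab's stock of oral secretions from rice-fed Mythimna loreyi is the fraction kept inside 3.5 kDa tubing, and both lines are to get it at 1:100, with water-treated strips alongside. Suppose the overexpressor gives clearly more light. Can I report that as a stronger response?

I should first think about whether the treatment could mislead me. With crude secretions from these caterpillars it could, since they lower luminol light even at 1:500 with no tissue in the tube. Leaf strips given that material can show no rise at all, and water controls wouldn't tell me whether a burst had been missed.

But our stock is what stays inside 3.5 kDa tubing, so it has already been dialyzed. At 1:100, that fraction gives measurable H2O2 in highly responsive rice and separates it from ordinary rice. Both of my lines will also receive the same preparation at the same strength, so any effect it has on the light applies to both. It would not account for a clear gap between them. I have no reason to process the stock further or redesign the assay.

That leaves the routine work.

1. I'll cut similar strips from leaves of matching age, using several plants of each line and equal amounts of tissue per sample.
2. I'll rest the strips in sterile water so that the response to cutting can settle.
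3. I'll measure every sample with luminol before treatment.
4. I'll add the stock to a final 1:100, using one batch throughout, and give each line's controls the same volume of water.
5. I'll measure again at one, three and five hours with unchanged instrument settings.
6. I'll compare each line with its own water controls, then compare the responses of the two lines, taking account of variation among plants.

In the figure legend I'll name the stimulus as the high-molecular-weight fraction of the secretions, since that is what the strips will receive. If the overexpressor rises clearly above its parent, I'll read the result in the usual way and report a stronger H2O2 response.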